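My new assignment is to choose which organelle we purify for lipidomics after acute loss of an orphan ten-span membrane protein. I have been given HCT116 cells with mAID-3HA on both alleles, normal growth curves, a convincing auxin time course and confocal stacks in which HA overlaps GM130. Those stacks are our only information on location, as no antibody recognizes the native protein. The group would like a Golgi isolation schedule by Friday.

The choice of fraction rests entirely on where a degron fusion sits. That cassette can leave most of a multipass protein in the Golgi when its job is elsewhere, even if the same terminus accepts a short epitope. Healthy growth might need only a small delivered pool, and auxin sensitivity says nothing about delivery. We could spend months profiling the wrong membranes. The evidence comes from a single parasite protein, with tag size unproven as the cause, so I will check our cells directly.

1. Before scheduling any purification, I will knock 3HA alone into the same parental cells, keeping the guide, homology arms, linker and untranslated region. This matters most, because co-staining this line across the cell cycle will decide which organelle we isolate.
2. I will stain untreated degron cells in the same session, including Golgi and endoplasmic reticulum markers. For each cell, I will subtract background and divide HA signal inside each marker mask by total HA signal. Differences between lines must exceed the spread among clones. Long exposures may uncover a faint delivered pool.
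3. I will run both lysates on one blot. After allowing for tag mass, a changed balance of full-length and shorter bands would suggest altered processing.
4. If the lines conflict, the small tag wins for now. I will verify it by tagging another position or by mass spectrometry of fractionated untagged cells, particularly if it also marks the Golgi. Fractionating the degron line would merely repeat its bias.
5. I can still deplete with a misplaced fusion if the cells behave normally untreated, lose the protein efficiently and are rescued by a degron-free copy. I will confirm the phenotype by RNAi. Failing that, I will move the degron or switch systems.
6. The lipid samples will include untreated degron cells and parental cells with and without auxin, since tagging alone may shift lipids.

On Friday I will propose the extra knock-in and leave the fraction undecided.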